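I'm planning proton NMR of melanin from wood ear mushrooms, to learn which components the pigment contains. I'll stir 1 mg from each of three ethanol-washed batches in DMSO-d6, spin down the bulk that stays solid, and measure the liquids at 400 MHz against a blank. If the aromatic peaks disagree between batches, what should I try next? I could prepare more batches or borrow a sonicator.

Both options still define the pigment as everything that your isolation brings along. Anything on the outside then gets entered in the inventory of the inside. Culturing a whole lymph node has this weakness, because bacteria caught in its capsule are scored as having entered the immune tissue.

For you, the outsiders would be mushroom metabolites adhering to the solid. With so little pigment dissolving, they could inflate the aromatic signals and make identical melanins seem different.

That is only a suspicion for your material, but the first extract of washed neuromelanin does contain loose compounds that mimic pigment, notably at 7.2 ppm. I would therefore return to the pellets you have. Extract each two or three more times in 0.7 mL of fresh solvent. Try 48 hours of very slow stirring, which suffices for neuromelanin without sonication. Acquire identically, with water suppression and around 8,000 scans, and measure diffusion. Set aside peaks that wash out or diffuse unusually fast, and compare the batches on what remains.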